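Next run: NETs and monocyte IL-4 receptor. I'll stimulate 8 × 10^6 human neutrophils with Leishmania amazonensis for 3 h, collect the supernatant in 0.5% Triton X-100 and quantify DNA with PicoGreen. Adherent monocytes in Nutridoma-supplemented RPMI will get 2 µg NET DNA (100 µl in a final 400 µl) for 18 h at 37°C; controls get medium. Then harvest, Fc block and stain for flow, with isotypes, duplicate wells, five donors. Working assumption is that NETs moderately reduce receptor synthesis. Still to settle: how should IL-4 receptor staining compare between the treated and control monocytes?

As planned, there will be no meaningful comparison, because the treated monocytes will be lysed by Triton. Controls should stain normally, while treated wells will yield mostly debris and nuclei, with few or no intact cells.

The concern with any NET preparation is toxicity, and here the dilution settles it. Adding 100 µl of 0.5% Triton X-100 to a final 400 µl gives 0.125%, or roughly 2 mM. That is about eight times the critical micelle concentration and in the range used deliberately to lyse cells. Membranes will fail within minutes, and the exposure lasts 18 h. Nutridoma medium contains far too little protein to protect them.

The controls get medium alone, so they do not share this exposure. Any remaining treated events could look dim through loss of membrane receptor, or bright through nonspecific antibody uptake. Neither would say anything about receptor synthesis, and isotypes, duplicates and five donors cannot rescue that. A matched Triton control would only kill both groups.

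Change the collection step. Harvest NETs in detergent-free medium, spin out neutrophils and parasites, and run PicoGreen on a separate aliquot. Triton present during collection could also lyse neutrophils and release ordinary nuclear DNA, so any stock already made this way should be replaced and the 2 µg dose measured afresh.

Give controls the same volume of collection medium, and include supernatant from unstimulated neutrophils. Add a viability dye and record cell recovery, since NET histones and proteases can themselves injure cells. Compare IL-4 receptor fluorescence on live singlet monocytes, paired by donor.

With detergent-free NETs and similar viability in both groups, the working assumption predicts moderately lower staining in treated cells, provided the surface receptor turns over appreciably within 18 h.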